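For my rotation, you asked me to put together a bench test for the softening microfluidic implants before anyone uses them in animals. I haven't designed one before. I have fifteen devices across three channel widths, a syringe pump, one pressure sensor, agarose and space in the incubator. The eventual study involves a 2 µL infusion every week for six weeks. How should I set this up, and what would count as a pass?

I'd run a six-week rehearsal of the study at 37 °C, tracking delivered volume and hydraulic resistance (pressure divided by flow). The main risks are channels narrowing as they soften, leaking bonds and blockage between doses.

1. Assign four devices per width to weekly infusions. Leave the fifth soaking untouched until week six, to see whether dosing itself keeps channels open.
2. Photograph the dry channels, then keep the devices in sealed tubes of sterile PBS. Use the sterilization method planned for surgery.
3. Connect a 10 to 25 µL glass syringe through stiff tubing, with the sensor on a tee, and test devices in turn. Measure the tubing's resistance alone each session and subtract it.
4. Record pressure at 0.1, 0.2 and 0.5 µL/min on first wetting, at 24 hours and weekly. The slope gives resistance, and the 24-hour value is your softened baseline.
5. Each week, infuse 2 µL of dye in the study vehicle at the planned rate, or 0.2 µL/min if undecided. Collect it in a known volume of buffer and measure absorbance, since weighing 2 µL is unreliable.
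6. At the first and last sessions, also infuse into fresh 0.6% agarose to look for backflow and seam leaks.
7. Finally, hold each device at three times its working pressure for five minutes with the outlet blocked, then section it.

As a pass, I'd propose 1.8 to 2.2 µL delivered every time, resistance within twofold of baseline without a continuing climb, and no leaks or delamination. Let's fix those limits before you start. Choose the narrowest width where all five pass, because a wide, softened roof can stick to the floor once implanted. If ours are poly(vinyl acetate)/cellulose nanocrystal devices, about 50 µm is a safer width than 100 µm, though the limit depends on depth, cover thickness and wet stiffness. Remember that five devices can only reveal common failures and that agarose won't mimic tissue ingrowth.

Practice on plain tubing first, with degassed, prewarmed fluid, because bubbles look just like blockages. Also measure the dead volume, which may exceed your dose. If the pressure is too low to read, time the flow under a fixed water column instead.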